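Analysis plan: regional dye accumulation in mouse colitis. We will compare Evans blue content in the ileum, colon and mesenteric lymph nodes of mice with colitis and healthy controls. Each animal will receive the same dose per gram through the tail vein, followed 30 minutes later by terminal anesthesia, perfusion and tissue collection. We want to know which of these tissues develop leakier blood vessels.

We will use the standard Evans blue extravasation analysis. The dye causes trouble when it is injected beneath the intestinal serosa to identify a segment's draining node, because it spreads too widely for the node's color to be traced to one source. Here it enters through a vein and is meant to reach every tissue on circulating albumin. There is no local deposit to keep compact, and no node is being assigned to a segment.

Each tissue will be weighed and extracted in a fixed volume of formamide. We will read absorbance at 620 nm, subtract the blank and obtain concentration from a standard curve. Dye content equals concentration multiplied by extract volume, divided by tissue mass.

The mouse is the experimental unit. For each tissue, we will compare log-transformed content between groups, adjust for the three comparisons and report the colitis-to-control ratio with its confidence interval. We will proceed with Evans blue and interpret increased content as greater albumin leakage in that tissue.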